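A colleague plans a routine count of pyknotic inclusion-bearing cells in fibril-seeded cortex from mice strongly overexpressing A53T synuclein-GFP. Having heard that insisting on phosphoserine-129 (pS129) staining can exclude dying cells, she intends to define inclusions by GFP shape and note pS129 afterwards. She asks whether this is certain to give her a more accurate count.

It is a reasonable candidate, with no guarantee. A few inclusions can lack pS129, often in pyknotic cells, but counting them would exaggerate death if they are debris or condensed GFP.

She should call GFP inclusions blind to pS129, compare each mouse's pyknotic fraction under both definitions, and test negatives for amyloid dye binding and engulfment. She should also separate cell types, because astrocytes dominate late inclusions and inclusion-bearing non-neuronal cells far outlive neurons. I recommend trying her definition if the negatives bind dye, are unengulfed and raise the estimate.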